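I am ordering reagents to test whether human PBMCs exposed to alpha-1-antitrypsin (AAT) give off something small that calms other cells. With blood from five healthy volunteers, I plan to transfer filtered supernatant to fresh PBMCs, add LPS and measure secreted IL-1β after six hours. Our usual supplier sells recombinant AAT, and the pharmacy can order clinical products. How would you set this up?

Order Zemaira and protect it from oxidants. Its filtrate lowers IL-1β release by about a quarter to a half, while recombinant AAT, affinity-purified AAT, Prolastin and oxidized Zemaira give no detectable reduction.

Exchange it into PBS, treat cells at 4 mg/ml for 30 minutes in serum-free RPMI, and filter at 3 kDa. Include PBS-treated and cell-free controls.

Free Cys232 probably explains the difference, but another oxidation-sensitive feature might, so thiol content cannot qualify a substitute. Stay with Zemaira unless an alternative, piloted beside it in several donors, consistently lowers release below the PBS control.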